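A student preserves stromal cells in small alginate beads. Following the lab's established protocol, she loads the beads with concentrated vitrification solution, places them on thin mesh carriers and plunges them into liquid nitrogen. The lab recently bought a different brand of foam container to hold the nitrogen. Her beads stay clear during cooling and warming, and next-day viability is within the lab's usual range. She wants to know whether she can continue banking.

**1. When can changing a foam container harm cells without affecting next-day viability?**

This can happen in passive slow freezing, where heat escapes through the container into a −80 °C freezer. Insulation and thermal mass then set the rate, and products with the same rating can cool very differently. Cells cooled too quickly may look alive at first and fail days later, so such containers need a logged cooling curve.

**2. Does the foam set the cooling rate of these beads?**

It does not, because the beads are vitrified by direct contact with liquid nitrogen. Their cooling depends on bead size, the surrounding solution volume, the carrier and the plunge, none of which has changed. The foam only holds the bath, which sits at about −196 °C in either brand. A target of 1 °C/min has no bearing here.

**3. What should she do next?**

She should continue banking. She keeps the established exposure times, submerges each carrier fully, warms rapidly and applies the usual clarity and viability checks. The purchase calls for no additional testing.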